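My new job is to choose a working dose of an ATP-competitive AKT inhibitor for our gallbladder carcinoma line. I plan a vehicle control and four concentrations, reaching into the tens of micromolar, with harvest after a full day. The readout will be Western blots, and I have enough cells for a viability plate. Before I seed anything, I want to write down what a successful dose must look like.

The choice that matters most is what I demand of total AKT. High-dose capivasertib for a day lowers that signal in gallbladder cancer cells while they remain viable and pS6 falls. My upper doses may do likewise. A requirement for constant AKT would then eliminate effective concentrations and steer me toward one that is too weak.

I can't demand falling pAKT either. It will probably climb, and this kind of drug blocks AKT even in its phosphorylated state. Nor will I plot pAKT/total AKT alone as my dose response, since a total band at half strength doubles that ratio without any change in pAKT.

I'll pilot the whole series on three separate occasions, each for the full day, with its own vehicle and viability plate. Every set gets probed for total AKT, pAKT, pS6, pGSK3β and actin. GSK3β is there because AKT phosphorylates it directly, whereas S6 sits further down and has other inputs.

Actin will tell me whether loading is even. For each band, I'll divide by the actin in its lane, then divide that number by the corresponding vehicle number. A result below 1 means a decrease. The spread across the three runs will give me numerical limits for loading and downstream suppression, and I'll note which way pAKT goes at each concentration.

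My opening criterion is even actin plus reduced pS6, corroborated by reduced pGSK3β. A dose neither gains nor loses credit for lowering total AKT.

A fainter band could reflect lost protein, poorer antibody binding to phosphorylated AKT or an off-target action at high concentration. Before writing "protein loss" anywhere, I'll confirm it with another antibody whose binding site is away from the phosphorylation sites.

I will choose the lowest dose that meets the downstream limits in all three runs and preserves viability, even if its AKT band is faint.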